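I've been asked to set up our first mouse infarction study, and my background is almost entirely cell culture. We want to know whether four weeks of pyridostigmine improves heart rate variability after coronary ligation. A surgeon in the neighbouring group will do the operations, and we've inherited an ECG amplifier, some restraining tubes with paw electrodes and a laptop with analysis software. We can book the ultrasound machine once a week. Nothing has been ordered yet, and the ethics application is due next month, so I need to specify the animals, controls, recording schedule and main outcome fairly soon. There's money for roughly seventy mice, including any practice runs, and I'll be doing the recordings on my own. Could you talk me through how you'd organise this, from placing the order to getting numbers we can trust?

Start with a pilot, because restraint stress can hide the vagal effect you're testing. Restrained C57BL/6 mice can have too little variability for infarction to lower, so I'd favour C57BL/6 × 129 F1 hybrids (B6129SF1/J). This varies between labs, so compare six hybrids with four C57BL/6J, confirming severalfold higher variability before the main order. Allow a week to acclimatise and a week of tube training. If rates stay above about 700 bpm with low variability in both, borrow telemetry. Include that option and both strains in the ethics application alongside analgesia and humane endpoints.

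Order in batches, for surgery at about 12 weeks. Allocate 10 mice to sham surgery and 50 to ligation. Budget for losing half of infarcted hybrids, leaving about 12 per group. That detects roughly a 1.2 standard deviation difference. Balance the sexes, and check twice daily during the first week, when males especially risk rupture.

Confirm infarction by echo on day seven, then randomise to pyridostigmine or vehicle, stratifying by ejection fraction. About 3 mg/kg/day by osmotic minipump is a reasonable starting dose, but check tolerance and cholinesterase inhibition in the pilot. Give shams vehicle pumps.

Record before surgery, before dosing, and after two and four weeks of treatment, finishing with echo and scar histology. Sample at 2 kHz or more for ten minutes after settling, at a fixed hour, avoiding cage changes and anaesthesia beforehand. Batches of twelve are manageable alone.

Make the primary outcome log RMSSD after four weeks, adjusted for its pretreatment value, and report heart rate too. Have a colleague code the treatments, and fix your beat exclusion rules in advance.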